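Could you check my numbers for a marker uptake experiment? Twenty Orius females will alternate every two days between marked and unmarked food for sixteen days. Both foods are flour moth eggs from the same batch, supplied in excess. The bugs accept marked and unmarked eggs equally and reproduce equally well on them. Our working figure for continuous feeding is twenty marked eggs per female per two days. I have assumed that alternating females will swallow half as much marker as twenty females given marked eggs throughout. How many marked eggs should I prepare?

Your assumption of one half is sound. A feeding schedule overstates intake when the test food is much poorer than the food between servings. Bugs then fill up during the good periods and largely pass over the inferior prey. Your females get equally acceptable, equally nourishing eggs every day, so they have no better meal to wait for. Plan in the usual way.

1. Calculate consumption from the schedule. Sixteen days contains eight periods, four of them on marked eggs for the alternating group. Each of those females should eat about 4 × 20 = 80 marked eggs, against 160 for a continuously supplied female.

2. Choose a surplus and use it in both groups. Thirty eggs per dish per period is a reasonable start. Raise it everywhere if dishes come back nearly empty.

3. Prepare for the number offered. The alternating group needs 20 × 4 × 30 = 2,400 marked eggs, and the continuous group needs 20 × 8 × 30 = 4,800. You also need 2,400 unmarked eggs for the intervening periods.

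4. Add three dishes of marked eggs without bugs in each period, so that you can correct for eggs that collapse on their own. These take 720, bringing the marked total to 7,920 before handling losses.

5. Start ten alternating females on marked eggs and ten on unmarked eggs. This balances age across the foods and evens out your preparation work.

6. Count emptied eggs at every change and record deaths, so that intake can be expressed per living female.

Expect the alternating group to ingest about 50% as much marker. The amount remaining in a bug at sampling also depends on how fast the marker clears, so record which food each female had last.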